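A marker that takes additional steps to appear can miss the event it is meant to report. Kidney cells in perfused chips must both make and shed KIM-1 before it signals injury. Some compounds kill them without raising it, possibly by reducing shedding, even though a control toxicant raises it well. A successful control thus vouches only for cases like itself.

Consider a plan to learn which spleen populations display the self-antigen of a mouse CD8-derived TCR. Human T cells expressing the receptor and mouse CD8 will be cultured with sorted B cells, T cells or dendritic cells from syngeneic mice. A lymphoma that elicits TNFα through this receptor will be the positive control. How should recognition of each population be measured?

The assay is being validated on one kind of stimulus and trusted on another. If its signal needs more than the event of interest, the control may meet that need while the samples fall short. Here recognition stands for injury, TNFα for KIM-1, and the lymphoma for the control toxicant. Normal cells probably present less antigen, so a TNFα map could omit populations that are recognized, making the antigen seem more restricted than it is.

On splenocytes, CD107a degranulation can be clear when TNFα scarcely leaves background. Whether each sorted population behaves this way must be checked, so measure both, with CD107a as the primary marker. Add its antibody on mixing the cells, introduce brefeldin A and monensin at one hour, and stain at five. Compare each population with irrelevant TCRs on those same targets. Accept reproducible CD107a alone as recognition, and record "none detected" only where both markers are negative.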